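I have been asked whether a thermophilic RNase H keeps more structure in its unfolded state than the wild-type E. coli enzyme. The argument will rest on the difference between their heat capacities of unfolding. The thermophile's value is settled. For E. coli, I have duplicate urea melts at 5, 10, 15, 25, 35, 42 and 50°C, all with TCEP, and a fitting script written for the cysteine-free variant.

Residual structure would be inferred from a smaller ΔCp in the thermophile, so an underestimate for E. coli could erase the difference. That makes me wary of the two coldest temperatures. Below 15°C, this wild type's apparent ΔG levels off when it should fall. The effect depends on one cysteine and survives TCEP, so the script's success with the variant is no reassurance. Feeding it everything would flatten the curve.

I will first fit 15–50°C to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], in kelvin, where Ts is the temperature of peak stability and ΔHs is the enthalpy there. Then I will extrapolate to 5 and 10°C. If those measurements sit high beyond replicate and prediction uncertainty, I will report them but leave them unfitted. ΔCp should climb and then settle as I raise the cutoff.

Only that settled value goes into the comparison, with a bootstrap interval and its cutoff sensitivity. I will not call the plateau extra stability, since its mechanism is unknown.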